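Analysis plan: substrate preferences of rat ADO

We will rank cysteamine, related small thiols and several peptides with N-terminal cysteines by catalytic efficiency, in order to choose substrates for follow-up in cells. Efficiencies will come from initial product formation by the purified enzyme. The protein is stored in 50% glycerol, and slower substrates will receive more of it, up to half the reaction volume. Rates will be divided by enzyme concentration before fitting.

Dividing by enzyme concentration will not correct for glycerol, which would reach 25% in some reactions. That level roughly doubles the efficiency of mouse ADO with cysteamine, and 55% raises it about sevenfold. Peptides may well benefit less. An uneven response in the rat enzyme could reorder the ranking, so we will measure its response for each substrate and apply no borrowed correction factor.

Using buffer-exchanged enzyme, we will determine initial product formation in triplicate at 0%, 25% and 55% glycerol, with substrate well below KM. Every condition will have enzyme-free blanks and product standards of matching glycerol content. An increase will count as activation only when it exceeds replicate scatter.

Efficiencies will be compared only at the same final glycerol percentage, including the enzyme's contribution, and that percentage will accompany every value. If any substrate responds, we will present a separate ranking for each level. Because our aim is comparison and we do not need maximum turnover, we will select follow-up substrates from the ranking in glycerol-free buffer.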